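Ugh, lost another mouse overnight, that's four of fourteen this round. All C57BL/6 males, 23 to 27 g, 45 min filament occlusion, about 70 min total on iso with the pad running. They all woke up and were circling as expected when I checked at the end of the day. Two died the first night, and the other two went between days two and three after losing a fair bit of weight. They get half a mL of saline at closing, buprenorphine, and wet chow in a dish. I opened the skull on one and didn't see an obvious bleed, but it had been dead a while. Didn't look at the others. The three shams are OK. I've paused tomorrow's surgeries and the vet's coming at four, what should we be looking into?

Sorry, that's a rough round. I suspect two problems: large infarcts with swelling in the first-night deaths, and dehydration, underfeeding and cold in the later ones. Healthy shams make anesthesia or buprenorphine alone unlikely.

The later deaths are the most fixable, since stroked mice often can't feed themselves enough. Check the survivors' weight, temperature and hydration now. Ask the vet about 0.5 to 1 mL of warm saline subcutaneously twice daily, syringe feeding, mash on the floor, and cages half on low heat for the first week. Add a late-evening check, agree on humane endpoints, and review whether buprenorphine is suppressing eating.

For the early deaths, subarachnoid hemorrhage remains possible, as it is easily missed without lifting the brain. Refrigerate any carcasses and have the vet look for clot around the circle of Willis, hemispheric swelling, pneumonia and an empty stomach. Clot calls for gentler insertion, stopping at the Doppler drop. Swelling with infarction beyond MCA territory suggests too long a coating or poor reperfusion. Also check the pad against a rectal probe, because overheating enlarges infarcts.

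Before four, list deaths against surgery date, filament batch and reuse, temperatures, weights and any Doppler traces. I'd restart with a few mice, fresh filaments and the extra nursing, and drop to 30 minutes of occlusion if early deaths continue.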